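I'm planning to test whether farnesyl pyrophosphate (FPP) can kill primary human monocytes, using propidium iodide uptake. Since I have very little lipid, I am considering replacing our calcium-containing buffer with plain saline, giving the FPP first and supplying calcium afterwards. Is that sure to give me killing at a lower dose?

No. In a mast cell line, killing needs calcium, yet direct addition in physiological buffer can take several times more FPP, wasting lipid or mimicking resistance. For monocytes that is only a risk, and the delay itself is unproven, since saline alone might explain the saving.

Titrate 0–60 µg/mL on one plate in your usual buffer, saline already containing calcium, and saline receiving calcium ten minutes after FPP. Match calcium at 2 mM and time readings from when both are present. Keep the delay if it wins, choose calcium-first saline if both salines win equally, and otherwise stay with your buffer.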